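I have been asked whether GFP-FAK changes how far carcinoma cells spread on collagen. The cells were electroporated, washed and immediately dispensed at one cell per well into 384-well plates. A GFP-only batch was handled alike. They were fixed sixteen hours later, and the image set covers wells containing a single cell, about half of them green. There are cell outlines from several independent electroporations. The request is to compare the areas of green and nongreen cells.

Before using the nongreen cells as a reference, I should ask whether the transgene could have reached them indirectly. That happens in mixed spheroids or monolayers, where cells share junctions, matrix and medium. There the negatives may carry much of the response, and measuring against them can flip its apparent sign.

Here each cell went into its own well before it had time to express anything, and it was still alone at fixation. A negative cell had no expressing neighbor and no shared medium. The requested comparison is sound, so I will go ahead with it.

1. I will set one fluorescence threshold above background before looking at the areas, and confirm that the imaging settings were constant.
2. I will remove dead cells and failed outlines using the same rules for both groups.
3. I will measure each remaining cell's area. I will also calculate circularity as 4π × area/perimeter², since protrusions can change shape without adding much area.
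4. Within each electroporation, I will subtract the mean area of nongreen cells from the mean area of green cells, and do likewise for circularity.
5. I will run the same calculation on the GFP-only batch as the ordinary check that plasmid uptake or GFP itself does not account for a difference.
6. I will report the average difference with a confidence interval, counting electroporations as the replicates. Their variability will tell me whether more are needed.

A few faint expressers may fall below my threshold and blur the distinction between the groups, so I will see whether moving the cutoff modestly changes the answer. My conclusion will concern spreading in isolated cells, which is what these plates measure. For that question, the nongreen cells from the same electroporation are a suitable baseline, and I can start on the existing images today.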